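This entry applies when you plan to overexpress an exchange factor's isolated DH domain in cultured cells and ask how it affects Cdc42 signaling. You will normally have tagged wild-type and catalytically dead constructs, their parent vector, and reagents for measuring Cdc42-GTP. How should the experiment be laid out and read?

1. Include cells expressing only the tag. In PC12 cells, both dead and wild-type βPIX DH domains raise active Cdc42, probably by competing for myosin II and releasing the endogenous exchange factors it inhibits. Comparing just the two fragments conceals any shared effect.
2. Run all groups side by side with matched transfection and harvest times, so that handling does not explain a difference.
3. Calculate Cdc42-GTP over total Cdc42 for each group, and repeat independently. Outcomes are not uniform across labs, so your own cells must supply the answer. A consistent shift either way from the tag means that the dead fragment is not inert.
4. Examine myosin association, because binding can survive loss of catalysis. One workable route is to immunoprecipitate the endogenous exchange factor with an antibody directed outside DH, which avoids collecting the fragment, and blot for that factor and myosin IIB. Less myosin per recovered factor than in tag-only cells shows reduced association, without proving competition or activation.
5. Assign the construct's role from the data. Accept it as a negative control where it leaves your readout unchanged, and as an inhibitor where it lowers it.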